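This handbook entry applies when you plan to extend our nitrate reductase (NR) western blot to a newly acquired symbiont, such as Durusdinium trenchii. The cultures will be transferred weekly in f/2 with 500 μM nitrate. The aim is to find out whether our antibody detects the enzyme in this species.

Do not judge the antibody on maintenance cultures alone. In Breviolum minutum SSB01 and Symbiodinium microadriaticum RSStyP-A, these give little or no band despite growing on nitrate, whereas starved and refed cells give a dependable one. Durusdinium may differ, so check it.

1. Split three cultures and maintain half of each normally, to provide matched references.
2. Give the other halves four days in nitrogen-free f/2, then 500 μM nitrate, to induce NR.
3. Omit ammonium and provide 150 μmol photons per square metre per second, because ammonium and darkness each reduce the signal in B. minutum.
4. Harvest both sets three and six hours after refeeding, so that timing is matched.
5. Blot equal protein with purified plant NR and a cytochrome f loading control, to expose technical faults.

If both sets are blank, the check is inconclusive, so examine the blot, extraction, antibody and induction. If maintenance cells repeatedly show a clear band near 110 kDa, skip starvation. A band confined to induced cells does not explain the difference, but it settles the procedure, and you should adopt induction.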